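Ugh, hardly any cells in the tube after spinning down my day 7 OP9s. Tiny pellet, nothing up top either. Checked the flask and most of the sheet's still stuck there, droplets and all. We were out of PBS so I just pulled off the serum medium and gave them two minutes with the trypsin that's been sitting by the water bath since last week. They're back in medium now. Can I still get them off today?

Yes, they should come off fine today. Leftover serum probably inhibited trypsin that was already weak, and two minutes is short for a day 7 sheet.

Give them an hour or so to recover, then rinse twice with calcium- and magnesium-free PBS or HBSS, or serum-free medium if that's all you have. Add fresh, warm 0.25% trypsin-EDTA, about 2 to 3 mL per T75, for five minutes at 37 °C. Tap and check, extending to ten if needed, then quench with serum medium. If the sheet holds together, try 1 mg/mL collagenase in calcium-containing buffer for 15 to 20 minutes.

Pipette gently and spin at about 200 g for five minutes. Expect OP9 adipocytes at this stage in the pellet, even large ones, so don't worry if nothing floats. Check a drop from both the pellet and the surface for lipid-filled cells before discarding the supernatant.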